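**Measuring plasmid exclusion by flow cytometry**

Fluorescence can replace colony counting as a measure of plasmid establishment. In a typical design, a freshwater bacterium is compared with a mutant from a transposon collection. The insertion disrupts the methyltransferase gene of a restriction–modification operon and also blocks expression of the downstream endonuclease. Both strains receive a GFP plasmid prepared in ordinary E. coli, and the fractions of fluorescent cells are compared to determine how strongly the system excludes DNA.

An insertion that silences both genes has the same weakness as deleting them. Without host methylation, a previously repressed Type IV nuclease may be expressed and destroy methylated plasmid. A cell stays dark whichever nuclease acted, so equal fluorescent fractions can conceal two different strong barriers. Evidence on how widely this occurs is thin, and each strain needs checking.

Construct an in-frame deletion of the endonuclease alone. With equal amounts of plasmid bearing unprotected sites, divide this strain's background-corrected fluorescent fraction by the wild type's to obtain fold restriction. Compute intervals on the log scale. Plasmid isolated from the wild type should bring the ratio near one.

Then challenge all three strains with plasmid from E. coli, the wild type and the insertion mutant. A released nuclease predicts that the insertion mutant will favour its own plasmid over the wild type's. Supplying the methyltransferase while growing its competent cells should raise the fluorescent fraction above an empty-vector control for methylated plasmid only. If the two mutants match for every source, the insertion mutant was an adequate comparator.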